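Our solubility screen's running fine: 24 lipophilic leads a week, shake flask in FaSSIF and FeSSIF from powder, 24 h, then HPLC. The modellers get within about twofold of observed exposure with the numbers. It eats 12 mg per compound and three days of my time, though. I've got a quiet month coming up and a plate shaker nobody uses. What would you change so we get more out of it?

I'd use the month to miniaturise it, keeping the powder, the media and the 24 h endpoint. Predictions within twofold are already good, so the gains are mostly in compound and your time.

Try about 1 mg in 0.5 mL of each medium, in duplicate, which takes you from 12 mg to 4 mg. Use glass vials in a 96-position block with PTFE-lined seals, since lipophilic compounds stick to plastic. Add a glass bead to each and shake at 37 °C, starting around 600 rpm. You only need excess solid, so rough dispensing will do, but check that some remains, especially in FeSSIF.

Spin the block warm, pass the supernatant through a low-binding filter plate, discarding the first portion, and dilute straight away with acetonitrile or methanol. If filter recovery is poor, centrifuge twice instead. A generic gradient of three to five minutes will clear all 96 samples overnight.

Before switching, run about a dozen old compounds spanning your range, on two separate days. I'd accept agreement with the flasks within about 30% with no consistent bias, then keep one as a control on every plate. Low results usually mean poor mixing or adsorption, while high ones suggest fines or evaporation.

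If you want more information too, add blank pH 6.5 buffer first, as it helps the modellers estimate bile partitioning. For compounds that progress, powder diffraction on the leftover solid will tell you which form you measured.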